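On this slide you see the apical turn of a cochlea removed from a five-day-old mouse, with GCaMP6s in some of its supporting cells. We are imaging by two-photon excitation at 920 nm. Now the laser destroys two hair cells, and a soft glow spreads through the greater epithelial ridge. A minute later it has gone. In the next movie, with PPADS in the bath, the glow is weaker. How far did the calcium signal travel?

Two processes can put that light on your screen. Injured cells release ATP, which raises calcium in their neighbours and brightens GCaMP. ATP also makes supporting cells shrink, and that is thought to explain why epithelium with no indicator can brighten too. This second glow also lasts about a minute, and PPADS also weakens it. So if you measure to the edge of the glow, you may overestimate the calcium wave, however convincing the drug looks.

What should you do? Take littermates without GCaMP and make the same lesion, at the same age, turn, depth, power and gain. Use several, because the glow comes in some recordings only. Subtract a quiet background region, then subtract the mean of the 30 seconds before injury. Compare that difference between genotypes, since ratios flatter dim tissue.

Next, stain for GFP. You may count territory as part of the calcium wave where brightening follows expressing cells and clearly beats the littermates. Crisp, bright cells are probably fine. The size of the haze is poorly documented, so measure it on your microscope.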